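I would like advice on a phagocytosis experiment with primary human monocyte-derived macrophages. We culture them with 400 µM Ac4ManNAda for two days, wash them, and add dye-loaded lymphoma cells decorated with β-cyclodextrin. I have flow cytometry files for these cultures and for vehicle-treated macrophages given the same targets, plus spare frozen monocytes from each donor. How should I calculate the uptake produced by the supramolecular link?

Uptake reflects a macrophage's activation as well as its grip on the target, and adamantane can alter both. With no cyclodextrin present, your regimen increases CD11b in RAW 264.7 cells and pushes CD86 and F-actin about as high as lipopolysaccharide (LPS) does. Your comparison could credit that stimulation to the link. The evidence is confined to that line and the mechanism is unknown, so thaw your spare cells and check.

First, test the reagent for endotoxin, which remains an unexcluded contributor. Follow labeling and cell number at 24 and 48 hours to choose your exposure. If MTT falls, equalize cell numbers and use a death stain before blaming toxicity.

Second, and most importantly, test the tag and sugar separately, leaving out cyclodextrin. For each donor, set up vehicle, Ac4ManNAda, amantadine and adamantanecarboxylic acid at up to 800 µM, poorly absorbed ManNAc at 2 mM, and Ac4ManNAc at 400 µM. Benchmark against 24 hours of 100 ng/mL LPS. Report CD11b, CD86 and CD206 as treated fluorescence over vehicle fluorescence, keeping permeabilization consistent. If soluble adamantanes partly mimic the label while the control sugars do not, the cage is the likely stimulus.

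Third, measure phalloidin by flow and nitrite by Griess assay after brief and full exposures. Activation can occur without nitric oxide or lasting pseudopodia, and CD86 alone does not establish M1 status. Human macrophages often make little nitric oxide anyway.

Fourth, split one labeled batch among undecorated lymphoma cells, decorated cells, and decorated cells preblocked with amantadine. Decorated minus undecorated uptake is the recognition estimate you want. Expect blocking to erase much of it, though perhaps not all, since amantadine dissociates.

Finally, subtract vehicle from labeled macrophage uptake of undecorated targets, and report this separately as activation. A dose-dependent increase after pretreating macrophages with free amantadine would support that reading.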